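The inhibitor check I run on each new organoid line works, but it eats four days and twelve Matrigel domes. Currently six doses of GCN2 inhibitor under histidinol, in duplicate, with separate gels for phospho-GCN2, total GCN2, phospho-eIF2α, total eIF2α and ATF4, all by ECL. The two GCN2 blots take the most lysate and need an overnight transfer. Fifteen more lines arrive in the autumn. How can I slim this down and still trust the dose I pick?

Drop both GCN2 blots from the routine check and choose the dose on ATF4. It usually has a much wider window than phospho-eIF2α, needs only a standard transfer and tells you whether the pathway's output is blocked. First, go back through your existing lines and pick doses from the ATF4 blots alone. If they land within one dose step of your original choices, you have validated the shortcut without using another dome.

If your inhibitor is A-92, any original choices based on phospho-GCN2 may be too high, because Thr899 autophosphorylation can persist after eIF2α phosphorylation is blocked. This may not hold in every system, so check your old blots, and validate against phospho-eIF2α where the two disagree.

For each new line, I'd use seven domes: vehicle, histidinol alone, histidinol with four inhibitor doses at threefold spacing around your usual choice, and the top dose alone to catch drug-induced stress. Keep your current histidinol concentration and timing. Neighbouring doses provide some check on each other, so duplicates are easier to spare than range, especially as low concentrations of some GCN2 inhibitors activate the kinase. Seed all seven from one well-mixed suspension.

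Two lines will fit on a 17-well gel with a ladder and a reference lysate, which you should aliquot now from a good histidinol response. Cut the membrane and probe ATF4, at about 50 kDa, alongside vinculin. A cellular loading control matters because leftover Matrigel distorts protein assays and total protein stains. With a one-hour transfer and overnight primary, you'll have the answer the day after harvest, and ECL is fine if unsaturated.

Set the acceptance rule beforehand. For example, require at least threefold ATF4 induction and use the lowest dose that removes 90% of it. If the top dose alone raises ATF4, confirm that your chosen dose alone doesn't. Freeze the spare lysate, and repeat in duplicate with the full panel only when induction is weak, the curve is irregular or the dose is unusual. For those lines, add a tunicamycin pair with and without inhibitor, since ATF4 also disappears with toxicity or general translation inhibition.

If your previous lines all needed the same dose, you can go down to five domes: vehicle, histidinol, that dose alone, and histidinol with that dose and a third of it.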